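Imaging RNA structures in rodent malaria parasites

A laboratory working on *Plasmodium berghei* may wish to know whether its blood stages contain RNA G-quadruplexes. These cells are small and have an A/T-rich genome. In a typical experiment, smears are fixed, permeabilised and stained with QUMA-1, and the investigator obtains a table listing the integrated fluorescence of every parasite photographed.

Each value arises by summing light from nucleus and cytoplasm, whatever the dye has bound. In *P. falciparum*, much of that light appears DNA-dependent, despite QUMA-1's RNA selectivity in human cells. Totals may likewise exaggerate RNA in *P. berghei*, although this needs testing.

Expose stage-matched smears to buffer, DNase (about 0.12 U/µl), or RNases A and T1 for one hour at 37°C. Apply 1 µM QUMA-1, with DAPI to verify DNA digestion. Accept signal as candidate RNA quadruplexes only if it withstands DNase and disappears with RNase.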